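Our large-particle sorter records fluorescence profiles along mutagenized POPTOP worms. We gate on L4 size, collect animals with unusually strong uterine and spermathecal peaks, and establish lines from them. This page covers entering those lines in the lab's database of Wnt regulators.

1. Enter each line only as "reporter raised." Gonadal POPTOP can increase with nuclear POP-1, and loss of the activator LIT-1 doubles or triples it, so the gate can collect weak signalers.
2. Run temperature-sensitive lit-1 worms and controls, both shifted for the final day. Experience varies among labs, so verify the direction here.
3. Image gonadal GFP::POP-1 to detect nuclear accumulation.
4. Count seam cells for independent, though indirect, evidence. Fewer than 16 per side with excess nuclear POP-1 suggests weakened signaling.
5. Assign a role only when localization and fate agree, since either alone is ambiguous.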